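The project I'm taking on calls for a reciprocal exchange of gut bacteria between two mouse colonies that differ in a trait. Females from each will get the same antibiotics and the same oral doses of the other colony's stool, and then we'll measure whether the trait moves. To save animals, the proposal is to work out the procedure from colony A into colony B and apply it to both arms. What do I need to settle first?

Only one of the two directions is being checked. Gavage can be lopsided: Envigo microbiota settles into Jackson mice within a week, yet Jackson microbiota barely registers in Envigo mice through four weeks, despite comparable depletion. Richness isn't established as the cause, so I won't predict our outcome from diversity. Nor can I treat co-housing as a guaranteed fix.

I therefore need two pilots, each with a few recipients followed for four weeks under our real method and housing, with sampling on the intervention day. At the gut site we care about, I'll compare donor-specific and native 16S variants against untreated A and B mice.

Timing comes next. Depleted Jackson females acquire Taconic-like stool after a day with a donor, but roughly a week after gavage. Their total load is restored within a day of dosing, so counts would conceal the delay.

If we must start within days, I'll pilot continuous pairing with donors. Otherwise I'll pilot two consecutive daily gavages and at least a week's wait. Each arm goes ahead on its own sequencing evidence.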